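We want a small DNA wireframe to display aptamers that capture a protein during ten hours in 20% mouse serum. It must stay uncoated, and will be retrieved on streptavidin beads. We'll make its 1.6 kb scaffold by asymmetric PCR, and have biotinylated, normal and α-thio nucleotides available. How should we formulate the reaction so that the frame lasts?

You are choosing how much stabiliser to build into something that must then assemble. Past a certain dose, an additive can undermine the structure it was meant to strengthen. Surplus diaminopropane crosslinker makes certain polymers soften sooner on heating, probably by forming loops instead of bridges.

For you, the additive is the thio nucleotide. Using all that the polymerase accepts would give fragile, misfolded frames, and poor capture that you might blame on the aptamers.

Aim for 15–20%, which roughly doubles ten-hour survival, to about half. Folding sets the ceiling before PCR does, being impaired at 35% and poor at 50%, and spare staples won't visibly mend it. A 15% share works alongside biotin, so try 30 µM α-thio within 200 µM total for each base, and check folding by microscopy against an unmodified frame.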